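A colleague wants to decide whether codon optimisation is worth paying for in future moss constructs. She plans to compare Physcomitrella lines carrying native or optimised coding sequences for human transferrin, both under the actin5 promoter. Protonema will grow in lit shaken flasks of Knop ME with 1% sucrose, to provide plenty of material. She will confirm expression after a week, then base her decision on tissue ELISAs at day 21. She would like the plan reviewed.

The most important change is to remove the sucrose. There is an actin5 line of this moss in which sucrose-adapted cultures match sugar-free ones after a week in the light, yet have no measurable product by two to three weeks. Should her lines share that response, they would pass the expression check and then read near zero, hiding any advantage of optimisation. Glucose is a poor substitute, since in that line it cuts product per gram about fifteenfold by two weeks without detectably improving growth.

I recommend these steps.

1. Grow the starter cultures and experimental flasks in sugar-free Knop ME under the same light. Include several independent lines for each coding sequence, because transformants vary.

2. On the harvest day, weigh the tissue and assay every extract in the same way. Record product per gram, and multiply by tissue mass to get the total per flask.

3. If more product is needed, try the auxin NAA at 10 µM for both constructs, each beside untreated flasks. It helps more than one actin5 line, and the gain per gram can be around fivefold at one week, so sample then as well. Compare constructs only within the same treatment.

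4. If she still wants sucrose, split one inoculum of each line into three flasks with it and three without, under matched lighting. Compare total product at day 21. Keep sucrose only if it gives more and the advantage lasts through a further passage in it. A tie means leaving it out.

5. If the chosen construct goes on to batch or fed-batch reactors, try NAA on day 3 against an untreated run, and look for the harvest peak around days 7 to 9.

She should go ahead in sugar-free medium and use that comparison to decide whether to buy optimised genes.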